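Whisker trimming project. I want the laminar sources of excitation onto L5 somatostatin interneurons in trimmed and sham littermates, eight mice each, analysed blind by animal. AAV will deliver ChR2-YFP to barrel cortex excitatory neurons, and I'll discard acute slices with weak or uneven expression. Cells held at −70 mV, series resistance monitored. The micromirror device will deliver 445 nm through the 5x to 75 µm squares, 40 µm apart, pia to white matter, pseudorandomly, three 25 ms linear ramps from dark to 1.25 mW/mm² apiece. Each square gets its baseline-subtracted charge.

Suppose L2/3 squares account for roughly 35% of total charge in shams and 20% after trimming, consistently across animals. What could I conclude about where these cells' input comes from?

My first concern is whether a square's position tells me where the presynaptic cell bodies lie. This style of mapping grew from glutamate uncaging, which relies on passing axons being unresponsive. Untargeted ChR2 also occupies axons and dendrites, so a bright flash in L2/3 could fire an L4 or L5 neuron.

Here, though, the light rises over 25 ms to only 1.25 mW/mm². Such gentle depolarisation tends to inactivate sodium channels in thin axons without firing them, while the soma and proximal dendrites integrate enough current to spike. Distal dendritic currents attenuate. I therefore expect mostly perisomatic activation, blurred by roughly 100 µm. That would soften layer borders but is unlikely to manufacture a 15-point shift across a band as thick as L2/3. Cell-attached spike maps in both groups would confirm the resolution and show whether trimming changes how readily light fires these neurons.

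I also wonder about the denominator, since unchanged L2/3 input would give the same percentages if everything else roughly doubled. The absolute charges will distinguish these cases.

I would conclude that L2/3 neurons supply about a third of the evoked excitation in shams and a fifth after trimming, so the balance shifts toward deeper sources. I would call L2/3 input itself weaker only if its absolute charge also falls.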